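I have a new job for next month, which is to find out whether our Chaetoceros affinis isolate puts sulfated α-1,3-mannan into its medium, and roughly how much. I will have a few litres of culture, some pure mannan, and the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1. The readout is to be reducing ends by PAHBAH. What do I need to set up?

My main worry is interpreting a flat reading. These enzymes can seemingly fail on crude Conticribra weissflogii medium, but that is little more than anecdote, and I can't assume Chaetoceros behaves alike. Still, a direct digest alone wouldn't justify saying the mannan is absent.

I'll start with anion exchange, since a narrow cut both concentrates the mannan and separates it from other charged glycans. The recipe of washing at 0.5–1.2 M NaCl and collecting at 1.35–2.5 M belongs to C. weissflogii, so I'll check neighbouring fractions too. I'll desalt and budget for losing around a fifth. A broad 0.5–5 M fraction does work for C. affinis on a fluorophore-assisted carbohydrate gel, but that gives only qualitative confirmation.

The check I mustn't skip is adding pure mannan, near my target level, to both fraction and buffer, with unspiked and heat-inactivated tubes alongside. Equal gains will mean the enzymes work in my material. I also need serial dilutions to show that my target is measurable after enrichment and losses.

If both checks hold, I'll report a blank as "not detected" with its limit. Anything less is inconclusive, and I'll enrich further and repeat.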